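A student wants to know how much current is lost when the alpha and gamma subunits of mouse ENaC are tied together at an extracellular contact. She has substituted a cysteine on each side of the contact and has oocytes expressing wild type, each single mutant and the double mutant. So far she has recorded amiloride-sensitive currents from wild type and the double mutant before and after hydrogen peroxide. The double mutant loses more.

**Question 1. Why can she not yet assign the extra loss to a link?**

Wild type lacks both engineered thiols, so it cannot show what peroxide does to either alone. Peroxide can remove substantial current through one unpaired cysteine, possibly by oxidizing it to sulfinic or sulfonic acid, which DTT does not reduce. Normalizing to wild type counts that damage as crosslinking and overstates the effect.

**Question 2. Which recordings would give a cleaner answer?**

She should try a brief, dilute copper pulse, which can link a pair without inhibiting the controls. Every treatment goes on all four constructs.

First she applies 10 mM DTT for two to five minutes. A response confined to the double mutant suggests existing bonds, which she should reduce, then wash, before oxidizing. On fresh cells she perfuses 1 µM copper sulfate for about 40 seconds, checking wild type first because copper sensitivity differs between species. She washes and gives 10 mM DTT for one minute. A link should produce a change unique to the double mutant that outlasts the wash and reverses in DTT.

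Separate cells receive 0.045% peroxide for three minutes, a wash for one and DTT for two. If a single mutant loses more than wild type and fails to recover, peroxide has a side reaction there.

**Question 3. What should she calculate and claim?**

She uses the reagent that leaves the controls least changed. Peroxide qualifies if both singles resemble wild type. For each construct, R is amiloride-sensitive current after treatment over that before. Assuming independent effects, R_expected = R_single1 × R_single2 / R_wildtype, and linking accounts for an inhibition of 1 − R_double/R_expected. Linking and side oxidation compete for thiols, so a large correction needs checking with the other reagent.

Her result describes whole-cell current and cannot distinguish a disulfide from a copper bridge. Because the copper conditions come from just one pair, her own controls must validate them.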